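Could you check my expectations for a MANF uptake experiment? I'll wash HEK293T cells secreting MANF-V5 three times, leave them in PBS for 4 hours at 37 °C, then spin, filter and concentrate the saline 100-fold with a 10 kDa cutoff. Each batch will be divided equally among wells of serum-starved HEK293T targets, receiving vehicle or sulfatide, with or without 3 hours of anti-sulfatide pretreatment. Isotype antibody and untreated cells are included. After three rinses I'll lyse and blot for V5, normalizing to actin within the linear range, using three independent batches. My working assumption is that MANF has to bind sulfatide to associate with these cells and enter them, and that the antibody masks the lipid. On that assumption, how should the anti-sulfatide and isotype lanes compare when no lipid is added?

Sulfatide is a lipid that cells can make and display in the outer leaflet of their plasma membrane, and some could also travel with MANF from the producer cells. Vehicle wells therefore lack only added sulfatide. Under your assumption, any MANF that associates with those cells must use this endogenous supply, which the antibody would mask.

The anti-sulfatide lane should therefore show less V5 relative to actin than the isotype lane, and the isotype lane should resemble the no-antibody vehicle control. Expect a reduction, with some signal left by incomplete masking or lipid turnover. The gap will probably be smaller in absolute terms than with added sulfatide, and seeing it requires a baseline band above background.

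Four hours in PBS could stress the producers and release some intracellular material, but each batch is split equally, so both lanes receive the same MANF and the same contaminants. That would not change the predicted order. Your rinsed lysates contain both surface-bound and internalized MANF, and your model predicts that both will fall.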